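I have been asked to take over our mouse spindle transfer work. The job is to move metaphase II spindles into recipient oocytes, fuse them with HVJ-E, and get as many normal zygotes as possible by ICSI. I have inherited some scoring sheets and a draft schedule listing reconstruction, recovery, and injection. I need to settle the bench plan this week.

That recovery period worries me. Even with HVJ-E, reconstruction can activate eggs, leaving them to resume meiosis before I supply sperm. I will therefore inject recipients while they are intact, move them immediately into just 2.5 µM cytochalasin B for 5–10 minutes, swap spindles, fuse quickly, and wash well. That could keep fertilization near plain ICSI levels.

Other groups' experience is mixed, so I will test both sequences beside ICSI-only controls at matched egg age, counting zygotes with two pronuclei and a second polar body per reconstruction.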